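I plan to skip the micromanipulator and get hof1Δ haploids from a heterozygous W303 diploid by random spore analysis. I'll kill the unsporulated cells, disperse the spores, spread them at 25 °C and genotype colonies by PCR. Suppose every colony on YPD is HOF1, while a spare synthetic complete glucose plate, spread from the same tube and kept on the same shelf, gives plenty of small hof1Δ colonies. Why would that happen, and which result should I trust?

Trust the colonies you recovered, because they show that the deletion is viable. In W303, spores lacking HOF1 can all die on YPD at 25 °C even though most grow on synthetic glucose medium at that temperature. Spreading the spores exposes them to the same media as placing them with a needle, and it hides the deaths better because there are no empty positions to count.

Nobody knows why synthetic medium helps. W303 has a truncated form of the septin-associated protein Bud4, which may make the defect worse, but the advantage of synthetic medium appears to persist with full-length Bud4. What you can conclude is that rich medium is not always the gentlest choice for a sick mutant.

Spread the remaining spores on synthetic medium with 2% glucose and all the supplements your strain needs. Hold them at 25 °C, since they fail at 30 °C and above even on these plates. Include small colonies in your PCR screen. The mutants grow extremely slowly on YPD, so maintain the confirmed haploids on synthetic medium at 25 °C too.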